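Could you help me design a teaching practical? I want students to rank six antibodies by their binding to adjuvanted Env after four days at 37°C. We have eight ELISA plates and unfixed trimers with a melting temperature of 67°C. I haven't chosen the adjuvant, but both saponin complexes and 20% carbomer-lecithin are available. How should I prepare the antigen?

Start with those four days in which the ingredients sit together. Preparing a sample doesn't stop its chemistry, and the longer it stands, the less of the original you may be measuring. People who join the proteins SpyCatcher and SpyTag meet a version of this: even after boiling in detergent, stored partners can apparently keep bonding, possibly because one refolds, and the gel overstates the earlier coupling.

For you, the changing component is the folded trimer, and the error runs downward. Your students could conclude that six good antibodies don't bind.

How much survives depends on the adjuvant, for reasons nobody has established. Carbomer-lecithin at 37°C can leave no detectable binding by day three, despite that melting temperature. Don't expect the trimer simply to open and keep its CD4-binding site, because that signal vanishes along with the apex signal.

Choose the saponin complexes, which leave about half the binding after a week. Before the class, run the full four-day incubation and test both sites, expressing each response as a percentage of untreated starting protein. Add a native gel, and give the students untreated trimer on every plate.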